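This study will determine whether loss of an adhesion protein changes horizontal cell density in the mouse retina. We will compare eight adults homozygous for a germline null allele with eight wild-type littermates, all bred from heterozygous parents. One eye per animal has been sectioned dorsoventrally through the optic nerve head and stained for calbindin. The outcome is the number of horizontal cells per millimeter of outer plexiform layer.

Section plane can dilute a knockout effect when deletion varies by region, as with Rx-cre, which may recombine fully in nasal retina but patchily elsewhere. That calls for nasotemporal sampling and checking survivors for the protein. Our mutants inherit the null allele in every cell, so none can escape deletion. We will therefore use the existing dorsoventral sections. An observer blind to genotype will count fields matched for region and eccentricity. We will average within each mouse and report the difference between genotypes with its 95% confidence interval.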